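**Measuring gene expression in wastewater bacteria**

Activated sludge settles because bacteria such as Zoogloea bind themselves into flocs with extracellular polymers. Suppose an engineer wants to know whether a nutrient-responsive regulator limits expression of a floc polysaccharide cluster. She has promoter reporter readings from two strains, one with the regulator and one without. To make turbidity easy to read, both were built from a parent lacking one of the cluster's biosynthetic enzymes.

Her comparison describes only cells with blocked synthesis. Such a block can alter a regulator's influence, creating an effect that is nearly absent from polymer producers. How widely this happens is unknown, so she should assay four strains together under floc-forming conditions: with and without the regulator, each with and without the enzyme. She should homogenize whole cultures and, if flocs persist, lyse thoroughly and normalize every strain to protein. She then compares fold changes and absolute differences between backgrounds. Conclusions about normal flocs must rest on the pair that retains the enzyme.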